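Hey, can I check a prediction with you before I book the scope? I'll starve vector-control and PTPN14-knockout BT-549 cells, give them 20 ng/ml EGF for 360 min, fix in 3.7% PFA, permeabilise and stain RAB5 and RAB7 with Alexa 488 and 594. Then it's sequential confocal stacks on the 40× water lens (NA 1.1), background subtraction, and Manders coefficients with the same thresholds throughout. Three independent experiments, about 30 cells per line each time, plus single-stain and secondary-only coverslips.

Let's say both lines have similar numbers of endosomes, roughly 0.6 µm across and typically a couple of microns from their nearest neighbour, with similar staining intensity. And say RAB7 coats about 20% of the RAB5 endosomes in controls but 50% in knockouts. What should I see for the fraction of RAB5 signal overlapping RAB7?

My first question is whether the microscope could merge neighbouring endosomes into false double positives. At NA 1.1, I'd estimate resolution at roughly 0.3 µm laterally and 1 µm axially. Objects 0.6 µm across and about 2 µm apart should therefore be mostly separate, with occasional overlap along z or in perinuclear clusters. For blur to mimic a rise from 20% to 50%, nearly a third of the knockout's RAB5 signal would need to gain an unresolved RAB7 neighbour. That would take much tighter crowding than you describe. With similar sizes, numbers and spacing, chance overlap should be small and similar in both lines.

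I also wonder whether identical thresholds really treat both lines alike. They wouldn't if one were brighter or had much more diffuse RAB7, but you've specified similar staining. Manders weights by intensity, so partial RAB7 coats or slight channel misregistration could pull both values below the fraction of double-positive endosomes. With the same optics and similar endosomes, that should scale both values without erasing the difference.

So I'd expect the fraction of RAB5 signal overlapping RAB7 to be clearly higher in knockouts, roughly 0.5 against 0.2 in controls, or about two- to 2.5-fold. The exact values will shift somewhat with threshold and coat coverage. I'd book the scope and use the coefficient with total above-threshold RAB5 signal as its denominator.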